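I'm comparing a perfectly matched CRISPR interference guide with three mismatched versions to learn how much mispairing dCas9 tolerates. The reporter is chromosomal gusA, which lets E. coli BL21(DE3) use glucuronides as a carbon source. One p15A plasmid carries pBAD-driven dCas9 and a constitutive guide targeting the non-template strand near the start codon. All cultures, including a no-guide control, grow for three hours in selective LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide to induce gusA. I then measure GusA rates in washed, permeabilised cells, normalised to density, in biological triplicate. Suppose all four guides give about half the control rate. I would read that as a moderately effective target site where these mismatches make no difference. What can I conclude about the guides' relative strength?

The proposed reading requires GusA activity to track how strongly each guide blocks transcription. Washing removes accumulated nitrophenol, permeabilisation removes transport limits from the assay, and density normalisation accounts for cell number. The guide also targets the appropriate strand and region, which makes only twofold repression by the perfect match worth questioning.

A small fold change can come from a low control as easily as from a weak guide, so it matters whether anything besides dCas9 is holding gusA down. Arabinose is the obvious candidate. It is added as an inducer, but it is also a carbon source, and the reporter belongs to a pathway for using a different one. If it suppresses gusA in every flask, the gap between the control and background could be too narrow to separate the guides.

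The stated facts cannot show that this happens, or how strongly. Only experiment supplies that, and the evidence so far is limited: 0.2% arabinose tends to remove much of the glucuronide response, plausibly by catabolite repression. The same evidence indicates that induction can be unnecessary, since pBAD leakage alone may let a good guide eliminate some 99% of activity.

I would draw no ranking from four rates near 50%, nor any verdict on the site. I would run the experiment again with arabinose left out and everything else unchanged. One additional no-guide culture containing 0.2% arabinose would reveal whether the sugar had depressed the original control. Deep repression by the perfect match would confirm that this particular plasmid leaks enough dCas9, and mismatch tolerance should then be judged from those new rates.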